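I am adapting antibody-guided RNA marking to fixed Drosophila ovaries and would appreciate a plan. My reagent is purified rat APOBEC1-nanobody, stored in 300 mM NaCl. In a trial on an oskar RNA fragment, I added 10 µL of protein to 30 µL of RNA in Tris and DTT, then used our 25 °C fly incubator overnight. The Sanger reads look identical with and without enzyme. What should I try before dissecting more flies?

Sanger-visible editing by this fusion can vanish at either 75 mM NaCl or 25 °C, and you had both: your stock contributed 300 × 10/40 = 75 mM.

Concentrate the protein so final NaCl is about 20 mM, and incubate overnight at 37 °C. Expect around 25% conversion. Experience across labs is inconsistent, so check 50, 75 and 150 mM alongside.

With ovaries, exploit the reversible inhibition by binding and washing in phosphate-buffered saline on ice. Rinse twice with cold low-salt buffer, then leave them in it overnight at 37 °C.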